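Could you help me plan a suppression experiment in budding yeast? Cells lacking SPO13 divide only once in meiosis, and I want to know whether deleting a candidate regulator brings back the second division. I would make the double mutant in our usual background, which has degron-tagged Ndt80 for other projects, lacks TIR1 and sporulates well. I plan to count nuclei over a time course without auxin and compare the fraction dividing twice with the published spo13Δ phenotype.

Build untagged strains before you score anything. The degron lowers Ndt80 about tenfold with no auxin and no TIR1. Otherwise normal cells barely change, so good sporulation is no reassurance, yet the tag restores the second division in about half of spo13Δ cells. Against the published phenotype, even an irrelevant deletion would look like a suppressor. Putting the tag in every strain would not cancel this, because it can interact with the second mutation.

1. Make four diploids: spo13Δ and the double mutant, each with native NDT80 and with the tagged allele. The untagged pair matters most, since it answers your question. Bring along tagged and untagged wild types as references.

2. Sporulate them together without auxin. Follow each culture until divisions have finished, and score the fraction of cells that divided twice, using the same criteria throughout. Expect substantial rescue in the tagged single mutant.

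3. Collect protein from tagged and untagged cultures at matched meiotic stages. Probe with an antibody against Ndt80 itself and normalize for loading. An antibody against the tag cannot see your untagged reference.

4. If you also want to explain the tag's effect, bring tagged Ndt80 back to its normal level and see whether the rescue disappears. Reduced dosage is the likely cause, although altered activity is possible. You need the same four strains either way.

5. Read the result from the untagged pair. If the double mutant divides twice where spo13Δ divides once, credit your deletion. If both divide once, conclude that the deletion does not rescue alone, without ruling the gene out of the mechanism.

6. In that second case, turn to the tagged pair. If the double mutant does better than the single, report that the deletion enhances rescue in the tagged background. If they match, assign the rescue to the tag.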